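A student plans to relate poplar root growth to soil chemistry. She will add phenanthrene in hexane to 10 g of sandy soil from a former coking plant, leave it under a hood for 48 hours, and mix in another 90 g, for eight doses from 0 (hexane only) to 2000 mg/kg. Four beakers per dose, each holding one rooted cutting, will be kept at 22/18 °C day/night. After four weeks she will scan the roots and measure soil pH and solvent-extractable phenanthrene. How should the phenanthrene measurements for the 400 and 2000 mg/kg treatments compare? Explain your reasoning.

Let's start with what this spiking method assumes. It suits clean test soil, with negligible background and few microbes adapted to the compound. Coking plant soil may have neither property, so we should compare both effects with our additions, which are 40 mg and 200 mg per 100 g of soil.

Solvent extraction will recover old phenanthrene along with the spike. That adds the same amount to both treatments, shrinking the ratio while preserving the 1600 mg/kg gap. With an illustrative background of 100 mg/kg, we would start at 500 and 2100, a ratio of 4.2. We would need a background of 1200 mg/kg to bring it down to two, which would mean very heavily contaminated material. The hexane-only beakers will show how much native phenanthrene remains.

Could evaporation erase the gap? Hexane leaves quickly, but air saturated with phenanthrene at room temperature holds only about a milligram per cubic metre. We might lose roughly a few milligrams under the hood, and little once the spike is mixed in, against a difference of 160 mg.

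Biodegradation could be larger, since this soil may well contain adapted degraders. However, phenanthrene dissolves in water at only about 1 mg/L, and much of these doses will be crystalline or sorbed. To close the gap, microbes would have to remove nearly 60 mg/kg per day more from the high treatment than from the low one for all four weeks. That is unlikely when both start with pore water near saturation. They are more likely to remove a larger fraction of the low dose, widening the ratio.

So we expect the 2000 mg/kg treatment to contain clearly more extractable phenanthrene, roughly five times as much after subtracting the control. Both corrected values will probably fall below nominal, and the ratio may exceed five if degradation is substantial. She can relate root growth to the measured gradient as planned.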